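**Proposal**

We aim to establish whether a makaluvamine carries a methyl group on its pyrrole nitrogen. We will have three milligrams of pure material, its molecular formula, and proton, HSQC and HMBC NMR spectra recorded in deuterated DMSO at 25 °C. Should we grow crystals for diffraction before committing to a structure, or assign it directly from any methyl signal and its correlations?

**Review**

With any diagnostic signal, I ask whether the procedure could have produced it. Crystallographers meet this when an enzyme meant to phosphorylate a peptide probably modifies its linker too, letting the linker occupy the peptide's binding site. Your alkaloids have their own version: in 40 eV collisions, methyl-free compounds can lose •CH₃ and CH₄, apparently by rearranging, so those losses don't demonstrate N-methylation.

Such chemistry needs enough energy to break bonds. Your evidence will come from room-temperature NMR, whose radiofrequency pulses supply nothing of the kind. A methyl seen there belongs to the dissolved molecule.

Take the second route. Look for a three-proton singlet with an N-methyl carbon shift and HMBC correlations to the two carbons flanking the pyrrole nitrogen, and assign the group on that basis.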